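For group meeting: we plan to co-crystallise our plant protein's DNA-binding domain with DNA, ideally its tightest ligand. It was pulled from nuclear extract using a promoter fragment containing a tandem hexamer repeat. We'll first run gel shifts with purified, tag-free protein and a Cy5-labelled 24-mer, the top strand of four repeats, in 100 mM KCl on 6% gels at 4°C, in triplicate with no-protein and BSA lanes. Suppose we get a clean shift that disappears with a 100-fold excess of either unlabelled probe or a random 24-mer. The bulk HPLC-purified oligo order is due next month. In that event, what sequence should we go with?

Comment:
The tempting choice is the repeat, since it gave the shift, but we should ask what the competition would have shown. If a random 24-mer also removes the band, we have no evidence that the protein prefers our sequence. We wouldn't have ruled out a preference either, because a 100-fold excess can swamp the probe even when the competitor binds ten times more weakly. A selective domain and an indiscriminate one could produce identical gels.

Could the protein simply be holding the dye? Unlabelled DNA competes, so that is unlikely to be the main interaction. With no tag present and clean no-protein and BSA lanes, we can also set aside tag binding and probe structures migrating slowly on their own. Four repeats could fold into a quadruplex in potassium if they contain runs of guanine, but competition by random sequence would give us no reason to build the order around that.

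The bigger issue is that our probe is only the top strand, whereas the promoter fragment was presumably duplex. A basic domain can grab flexible single-stranded DNA with little regard for sequence, and a trace of single-strand binding protein from the expression host could do likewise. Our real ligand might be the duplex or the bottom strand, and we would have tested neither. The pull-down doesn't settle it, since the protein could have bound flanking DNA or arrived with a partner.

So that result would not justify any bulk sequence yet, and we can be quite sure of that. We'll use the month to titrate cheap, small-scale competitors from equimolar to 100-fold, comparing the top strand, bottom strand, annealed repeat duplex and scrambled versions of each. We'll check that the duplexes are free of leftover single strands, and confirm the best competitor by direct binding, making sure the protein concentration needed fits our domain rather than a trace contaminant. The bulk order will be that winner, trimmed to its shortest tight-binding length.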